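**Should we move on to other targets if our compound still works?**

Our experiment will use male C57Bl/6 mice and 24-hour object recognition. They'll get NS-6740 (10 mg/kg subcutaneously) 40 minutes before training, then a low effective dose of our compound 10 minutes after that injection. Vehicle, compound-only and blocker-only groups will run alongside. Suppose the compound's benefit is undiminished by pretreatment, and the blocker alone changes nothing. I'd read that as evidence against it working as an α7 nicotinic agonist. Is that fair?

**Best answer:** Yes, that is a sound reading. A failed block is ambiguous when the blocker may have left most receptors free. That is the worry with systemic methyllycaconitine (MLA), which is potent in vitro but appears, on slender evidence, to occupy about a sixth of mouse brain α7 receptors at 10 mg/kg. Laboratories get mixed results with MLA, so anyone using it should check their regimen against a known α7 agonist.

You are using NS-6740, at a dose that occupies nearly all of those receptors. It desensitizes them with little channel opening, and your schedule abolishes the benefit of the α7 partial agonist BMS-933043 in the same kind of mouse and the same task. Your low compound dose also makes it less plausible that you would simply outcompete the blocker.

Analyze it as you normally would. Compare compound with vehicle, compare the combination with blocker alone, and estimate the difference between those two benefits with a confidence interval. If the benefit holds up as you describe, report that it counts against ordinary α7 agonism, and turn to your other candidate targets.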